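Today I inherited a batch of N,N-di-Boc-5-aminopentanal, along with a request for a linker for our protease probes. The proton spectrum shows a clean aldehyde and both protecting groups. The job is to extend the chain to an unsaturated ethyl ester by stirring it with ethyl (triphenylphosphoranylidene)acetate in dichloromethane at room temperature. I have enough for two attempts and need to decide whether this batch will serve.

I know this aldehyde performs badly in Lewis acid-catalysed condensations with a carbamate and a triaryl phosphite, possibly because it loses a Boc group and can then cyclise. For that reaction I would switch to 5-azidopentanal. Mine, however, is a Wittig reaction with a mild, stabilised ylide and no Lewis acid, so both groups should stay on. I will use the batch as supplied, add about 1.1 equivalents of ylide, and stir until TLC shows the aldehyde consumed. Chromatography will remove the phosphine oxide, and NMR will confirm the alkene and both Boc groups.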